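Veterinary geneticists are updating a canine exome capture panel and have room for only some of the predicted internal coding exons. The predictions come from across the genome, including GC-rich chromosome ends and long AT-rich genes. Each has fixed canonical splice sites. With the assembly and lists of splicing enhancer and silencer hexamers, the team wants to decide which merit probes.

These candidates occupy regions of very different base composition. Since composition determines how often short motifs arise by chance, ranking by exonic density partly ranks genomic neighborhoods.

Let b be the local background coverage. A pseudo-exon is ordinary intron, so both it and its flanks have coverage near b. A real exon has De = b + s and flanks with Di = b − t, where s and t tend to be positive for enhancers and negative for silencers. Subtraction cancels b and leaves s + t. Scaling then gives R = (De − Di) / max(De, Di), defined as zero when both vanish. Thus positive enhancer R and negative silencer R argue for a probe.

Splice signals would distort both terms, so exclude the exon's three outermost bases at each end, the preceding 20 bases and the following 6. Measure De in the remaining exon and Di in the next 100 bases on both sides, as the share of positions touched by any motif.

Performance is established in humans, so set thresholds using confirmed dog exons and repeat-free pseudo-exons.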